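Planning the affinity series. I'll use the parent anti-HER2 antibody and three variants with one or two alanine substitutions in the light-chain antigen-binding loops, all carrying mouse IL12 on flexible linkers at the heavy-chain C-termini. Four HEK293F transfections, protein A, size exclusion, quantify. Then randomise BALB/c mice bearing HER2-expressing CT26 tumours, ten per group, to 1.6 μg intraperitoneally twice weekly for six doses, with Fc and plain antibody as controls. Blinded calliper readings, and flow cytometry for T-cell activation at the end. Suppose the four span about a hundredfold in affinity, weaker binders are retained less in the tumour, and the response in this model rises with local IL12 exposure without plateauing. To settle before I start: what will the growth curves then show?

The curves should fan out in order of affinity. The tightest binder, presumably the parent, will give the slowest growth, and progressively weaker binders will give progressively less control. Tumours in the Fc group should grow fastest, with the plain antibody close to them, since 1.6 μg is only about 0.08 mg/kg, far below usual therapeutic doses of an anti-HER2 antibody.

The ordering follows from the fusions sharing the same IL12 payload, linker, Fc and dose. A few alanines in the binding loops should leave cytokine potency and circulation time much the same, and size exclusion removes aggregates that could distort the comparison. What differs is tumour retention. Less retention means less local IL12, and with no plateau in the response, that means weaker growth inhibition.

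Bivalent binding can mask affinity differences, and very tight binders can stay trapped near vessels. Either would matter if it broke the link between affinity and useful exposure, but retention is taken here to fall with affinity, and the response to follow exposure.

The groups will overlap at first and separate over the three weeks of dosing. A hundredfold affinity range will produce a much smaller range of tumour volumes, and with ten mice per group, neighbouring variants may overlap, so the main test will be a trend across measured affinities. The weakest fusion may still beat the controls because it delivers active IL12. T-cell activation in the tumours should broadly follow the same ranking.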